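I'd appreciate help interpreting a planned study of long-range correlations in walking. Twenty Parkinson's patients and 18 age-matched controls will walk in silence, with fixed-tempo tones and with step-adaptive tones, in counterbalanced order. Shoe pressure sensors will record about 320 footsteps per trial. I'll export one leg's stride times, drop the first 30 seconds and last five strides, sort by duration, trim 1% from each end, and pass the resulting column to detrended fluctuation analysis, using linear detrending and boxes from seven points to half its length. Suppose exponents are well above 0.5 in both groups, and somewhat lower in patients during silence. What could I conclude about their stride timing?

If this result turned out to be wrong despite good sensors, matched controls and counterbalancing, the cause would have to be something applied to every trial after recording. Your pipeline has such a step: you sort the strides by duration and pass the resulting column to the analysis. Detrended fluctuation analysis measures how values depend on their order in time, and sorting replaces that order with a smooth climb from shortest to longest.

As written, this is certain to happen, and it will dominate the result. Integrating a rising sequence produces a curved profile that linear detrending cannot remove, so fluctuations grow steeply with box size. I would expect exponents of roughly 1.5 to 2, even from completely independent stride times. Any group difference would reflect the shape of the stride-time distributions, such as skew, tails or tied values. You can confirm this by shuffling a trial and running it through the whole pipeline from the sorting step onwards: the exponent will be identical.

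The series are also short, since 320 footsteps leave roughly 125 strides from one leg after your exclusions. Boxes of half that length give only two windows, making the top of the fit noisy. That reduces precision but would not by itself prevent a group comparison.

You could therefore conclude nothing about long-range correlations from these exponents, including whether they are weaker in patients. Use the duration percentiles only to flag outliers, remove those strides from the chronological series, and rerun the analysis, preferably with boxes up to about a quarter of its length. Shuffled copies should then give values near 0.5. If the correctly ordered data exceed those values and remain lower in patients during silence, you would have evidence of weaker stride-to-stride persistence over the scales measured.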